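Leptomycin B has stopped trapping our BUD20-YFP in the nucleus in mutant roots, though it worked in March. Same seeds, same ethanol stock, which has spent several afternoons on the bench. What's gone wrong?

Your leptomycin B has most likely gone off. Ethanol is the right solvent, but the stock needs to stay cold and dark, so those afternoons on the bench are the obvious suspect. Get a fresh vial supplied in solution, store small, tightly capped aliquots at -20°C away from light, and keep them on ice during use. Never dry it down or transfer it into DMSO, as it is unstable both ways.

To confirm, compare old stock, new stock and matched ethanol on mutant and wild-type reporter seedlings. Dilute into medium just before use and repeat your March conditions. If you need a starting range, try 0.5 to 2 µM for two to four hours with the roots submerged. Trapping with only the new stock settles it.

If fresh drug works in wild type but not the mutant, check that seedling age, medium and growth temperature match March. Ribosome biogenesis defects are often temperature dependent, and a stronger block could hold BUD20 on cytoplasmic particles, leaving little to return to the nucleus and be trapped.

If neither responds, test the drug on a known exportin 1 cargo, such as an NLS-GFP-NES reporter, and run an anti-GFP western to look for cleaved YFP, which won't respond. Repeat any recent negative experiments that relied on the old vial.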